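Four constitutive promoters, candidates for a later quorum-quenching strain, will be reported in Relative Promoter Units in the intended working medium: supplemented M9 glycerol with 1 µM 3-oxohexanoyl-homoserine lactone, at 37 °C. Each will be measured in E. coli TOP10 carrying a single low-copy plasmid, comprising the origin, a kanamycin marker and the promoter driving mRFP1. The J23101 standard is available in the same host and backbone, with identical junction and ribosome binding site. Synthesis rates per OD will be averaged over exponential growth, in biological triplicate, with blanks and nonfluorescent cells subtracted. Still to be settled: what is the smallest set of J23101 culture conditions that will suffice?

A Relative Promoter Unit is the synthesis rate from a test promoter divided by that from J23101 under the same conditions. All four candidates will be reported in one medium at one temperature, so additional reference conditions are justified only if something prevents a single matched culture from serving as their denominator.

The homoserine lactone is the most plausible reason to add one, since it invites a comparison with and without signal. These plasmids carry no LuxR, although E. coli has its own receptor, SdiA, which can respond to this molecule. J23101 is a minimal sigma 70 promoter with no designed site for that regulator, and any indirect effect on physiology belongs to the working environment shared by standard and candidates. A signal-free standard would address whether the lactone alters expression, which is outside the stated purpose.

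Nominally identical media could still diverge if some cultures destroyed the signal. That would be a concern in the eventual quenching strain, but the present constructs encode only mRFP1 and kanamycin resistance, with no lactonase or acylase. Spontaneous ring opening at 37 °C will proceed similarly in all cultures, as M9 is buffered and measurements are confined to exponential growth. Any solvent introduced with the lactone is likewise matched by using the same medium.

Reporter behaviour and sequence context offer no stronger case. Maturation of mRFP1 delays the signal, but the protein and temperature are common to every strain, as are the backbone, junction and ribosome binding site. A strong candidate might slow growth somewhat, although low copy number limits that burden, and growing J23101 in another medium would not correct it.

One J23101 condition will therefore suffice, with high confidence: supplemented M9 glycerol containing 1 µM 3-oxohexanoyl-homoserine lactone at 37 °C, grown in biological triplicate alongside the candidates and processed with the planned subtractions. Its mean synthesis rate per OD serves as the denominator for all four promoters.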